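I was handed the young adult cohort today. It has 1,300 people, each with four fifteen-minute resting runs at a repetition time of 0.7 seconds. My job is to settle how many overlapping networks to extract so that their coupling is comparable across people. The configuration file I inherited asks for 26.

My instinct is to keep the edge count low, but one time course per broad network would lump different signals together, probably inventing connections. I'll therefore run stochastic PROFUMO at 100 and 150 modes beside the small fit. The broad networks should persist, joined by overlapping subcomponents, with sparser coupling that is far more similar across people.

First I must count how many real modes remain, for the group and for individuals. Classic PROFUMO can prune down to roughly 40, and I can't assume the stochastic version alone prevents that.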